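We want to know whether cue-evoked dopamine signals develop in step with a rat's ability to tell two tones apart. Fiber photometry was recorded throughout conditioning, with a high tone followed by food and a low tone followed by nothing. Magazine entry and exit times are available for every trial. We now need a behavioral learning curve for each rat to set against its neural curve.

Suppose that expecting food raises a hidden tendency to approach. This can increase entries E, percentage magazine time T, or reversed latency R, which is tone duration minus first-entry latency. Set all three to zero on inactive trials, and handle rats already inside consistently.

Model each measure as baseline + slope × tendency + noise. The slopes differ among identically trained rats. Where the slope for T is near zero, time stays flat despite learning, and dopamine would falsely appear to lead behavior. Taking a ratio of times cannot restore the missing signal.

We therefore need all three measures on one scale. Calculate z = (value − mean)/SD within each rat, pooling tones and sessions to retain their contrasts.

A shared tendency makes the responsive measures covary. That rat's first principal component, fitted without tone labels, approximates their common direction and supplies loadings a, b and c:

PC1 = a·z(E) + b·z(T) + c·z(R).

Orient it toward approach. The learning curve is each session's mean rewarded score minus its mean unrewarded score.

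Slopes can themselves shift with training or cohort, and drift also creates covariance, so inspect and report all three raw curves. Individual loadings make magnitudes only roughly comparable between rats.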